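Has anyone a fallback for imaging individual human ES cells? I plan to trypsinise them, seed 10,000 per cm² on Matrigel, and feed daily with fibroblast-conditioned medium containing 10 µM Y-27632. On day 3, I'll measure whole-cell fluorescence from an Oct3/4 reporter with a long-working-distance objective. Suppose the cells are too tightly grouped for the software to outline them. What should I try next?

Best answer: You are treating separation as something achieved once, at seeding. But living cells keep rebuilding their contacts, and their eventual arrangement reflects the surface, medium and drug dose acting together. A dose that disperses them in one setting can leave them joined in another.

Your inhibitor weakens junctions by reducing ROCK's support of myosin II, yet on Matrigel colonies persist at 10 µM. Harsher trypsinisation would cost you cells without changing that, and you might decide that your line cannot grow dispersed.

Try untreated polystyrene, unlikely as it sounds. In conditioned medium with continuous 10 µM Y-27632, sparse human ES cells attach to it and self-renew mostly as separate cells. Nobody has resolved how the drug permits this, and the medium probably provides attachment factors. Don't switch to mTeSR at the same time, because the cells then fail to attach.

Keep your density of 10,000 cells/cm², never omit the inhibitor at a feed, and image the dish surface on days 2–3. Small clusters appear by day 5, so passage every 3–4 days. If you must stay on Matrigel, try 20 µM to loosen the junctions. In either case, confirm Oct3/4 and Nanog expression in your dispersed cells.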